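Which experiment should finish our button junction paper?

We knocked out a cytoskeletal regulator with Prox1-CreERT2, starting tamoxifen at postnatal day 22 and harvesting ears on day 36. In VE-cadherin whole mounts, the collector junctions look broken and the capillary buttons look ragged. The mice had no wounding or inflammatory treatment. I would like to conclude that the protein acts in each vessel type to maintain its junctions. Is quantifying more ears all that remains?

More ears will not establish that conclusion. Badly disrupted collectors can disorganize the buttons of capillaries draining into them, even when those capillaries retain the gene. Two weeks is long enough, and no wound or inflammation is needed. Your most useful addition is a deletion that hits collectors and spares capillaries. I would proceed this way.

1. Try Pdgfb-CreERT2, and map both drivers with a reporter in ears induced on day 22. Pdgfb-CreERT2 also targets blood vessels, so inspect those too.
2. Annotate each segment with its recombination status and the condition of the vessel it drains into. Use matching segments from tamoxifen-treated Cre-negative littermates as controls. A mutant's spared capillaries cannot fill that role.
3. Follow vessels from their blind tips toward the valves to identify them. LYVE1 alone can mislead you because mutant collectors may switch it on.
4. Calculate each mouse's fractions of linear, thick or reticular, jagged, and discontinuous collector junctions. Gaps are normal in capillaries, so compare button length, spacing and orientation with control ranges. Look for irregularity without presuming conversion to tidy zippers.
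5. Ask whether the ragged buttons recur in spared capillaries. If they do, your Prox1 result cannot establish a capillary requirement, though it does not exclude one. You would need sparse or capillary-restricted deletion with healthy collectors. If buttons stay normal despite equally severe collector damage, the indirect explanation loses ground.
6. Back up any indirect interpretation by verifying that the affected cells are unrecombined, sampling earlier to see whether collectors change first, and testing for poor tracer drainage.

Support for this effect is limited to images of juvenile ears after Efnb2 deletion. The share of buttons affected is unknown, and reduced flow is only a plausible cause. For now, write that pan-lymphatic deletion disrupts junctions in both segments, and leave the site of action open.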